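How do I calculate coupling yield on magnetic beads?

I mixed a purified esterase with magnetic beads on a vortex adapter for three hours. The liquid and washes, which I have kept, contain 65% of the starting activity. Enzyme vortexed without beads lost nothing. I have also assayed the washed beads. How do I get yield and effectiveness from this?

Most people would first call the missing 35% bound. However, mixing with beads can inactivate enzyme that stays dissolved, which your bead-free tube cannot reveal. That would inflate yield and understate effectiveness.

Since your enzyme is pure, measure total protein in the starting solution and in the liquid plus washes, blanking with buffer vortexed with beads. Provided nothing precipitated, the difference is bound protein. Divide it by starting protein for yield. For effectiveness, divide bead activity by the product of bound milligrams and starting U/mg. Label the 35% as apparent.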